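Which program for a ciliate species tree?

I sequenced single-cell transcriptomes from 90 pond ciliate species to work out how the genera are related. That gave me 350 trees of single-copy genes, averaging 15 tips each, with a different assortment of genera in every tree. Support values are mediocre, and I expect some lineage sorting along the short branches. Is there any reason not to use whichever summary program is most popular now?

**Best answer**

Fifteen tips out of 90 means about 83% missing per gene, apparently scattered. Hybrid weighted ASTRAL, the usual pick, outperforms ASTRAL-III with 20–60% randomly missing, yet can drop behind around 80%, however mediocre your supports.

Feed your original trees to Asteroid and unweighted ASTER as well as ASTRAL-III, and mark disagreements. Asteroid generally does best among these, while ASTRAL-III itself can become unreliable past 90% missing. Were each gene confined to a clade, I would choose support-weighted ASTRID. These cutoffs are thinly supported, so test close calls by simulating your own gaps.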